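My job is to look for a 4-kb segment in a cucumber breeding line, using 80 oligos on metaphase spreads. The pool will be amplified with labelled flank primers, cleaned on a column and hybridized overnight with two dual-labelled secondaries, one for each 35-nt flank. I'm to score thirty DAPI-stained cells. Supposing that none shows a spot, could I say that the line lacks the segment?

A negative depends on how much light a positive would give, so I should count what can carry dye. The plan treats a molecule with two ends as having two docking sequences. But anything copied into a duplex has two different sequences at each end, and a detector that recognises one ignores its partner.

After PCR, I'll have strands bearing A and B, and strands bearing their reverse complements. Both will sit on the target with their flanks accessible, and half those flanks will stay empty. That means a mean of three dyes per strand at best, against a possible five. The 40% shortfall is theoretical, but 80 oligos leave little to spare. Thirty blank cells could all be the same detection failure, and I'd be calling a segment absent when it was there.

So I need four secondaries, the two flank sequences plus their reverse complements. I'll order them as 33-mers, omitting the 2 nt beside the genomic segment, with the primers' dye at each end. Pairing in the tube is possible, though in cucumber the full set still comes out brighter. I'll trust a blank only if a known carrier shows spots in the same run. Each slide gets about 1 µL of the 10 µM four-oligo premix and 1 µL of probe in 18–20 µL, denatured together and left overnight at 37°C.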